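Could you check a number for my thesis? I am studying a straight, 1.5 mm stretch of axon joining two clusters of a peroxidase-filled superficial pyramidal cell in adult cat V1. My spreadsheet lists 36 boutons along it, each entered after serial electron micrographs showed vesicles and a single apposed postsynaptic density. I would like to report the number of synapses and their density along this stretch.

Count one synapse per entry and divide by the length, which gives 36 synapses at 24 per millimeter.

Counts between clusters need scaling by about 0.55 when they include every swelling seen by light microscopy, because roughly half of such swellings have mitochondria without vesicles and make no synapse. Your boutons entered the spreadsheet only after you had seen vesicles and a postsynaptic density, so those swellings are already excluded. Scaling your count would discard real synapses. Report the figures as they stand, along with your criteria for inclusion.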